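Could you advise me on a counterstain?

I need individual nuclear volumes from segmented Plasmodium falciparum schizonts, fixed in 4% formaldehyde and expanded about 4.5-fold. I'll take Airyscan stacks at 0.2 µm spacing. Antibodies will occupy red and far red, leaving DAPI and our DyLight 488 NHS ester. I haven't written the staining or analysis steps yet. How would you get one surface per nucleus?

Undersampling in depth is what most people would ask about, but your spacing is fine. I'd think harder about relying on an all-purpose label to divide touching objects. What these labels emphasise can shift with the solution they're applied in, so that choice is part of the measurement.

You would naturally keep an amine-reactive dye in plain PBS. That highlights protein-dense organelles, giving little help between nuclei, and merged neighbours would inflate your volumes.

Instead, dilute it to 10 µg/mL in 3% BSA/PBS with the secondaries and DAPI. Although the reason is unknown, it then outlines the red cell, parasite and nuclear membranes. Incubate for 2.5 hours in the dark, wash three times for 10 minutes in PBS with Tween-20, and re-expand. Subtract the NHS channel from DAPI, threshold automatically, and inspect for merged, split or eroded nuclei. Divide these DNA-based volumes by the cube of your measured expansion factor, about 91 for 4.5-fold.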